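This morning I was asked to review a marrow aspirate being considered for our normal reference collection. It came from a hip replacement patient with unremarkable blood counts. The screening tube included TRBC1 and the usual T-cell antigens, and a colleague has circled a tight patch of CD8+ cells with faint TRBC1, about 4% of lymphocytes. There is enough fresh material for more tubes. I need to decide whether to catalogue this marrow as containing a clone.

What does that patch actually tell me? When TRBC1 is the only isoform stained, faint subsets are a common artefact, and people without T-cell malignancy have them too. Its tightness is no help, because the circle was drawn around cells of similar brightness. For now, my entry will read: "TRBC1-dim subset, 4% of lymphocytes, possible staining artefact, clonality indeterminate."

First I need a gate that owes nothing to TRBC1. I will drop γδ cells, which this approach cannot assess, and look for a distinct population using CD2, CD3, CD4, CD5, CD7, CD8 and CD26.

Then comes the step that matters most, which is a new tube containing both TRBC1 and TRBC2. I want at least 200 events in my gate, displayed with one isoform on each axis.

Before trusting that plot, I will see whether the other T cells fall into two clean groups. Their TRBC2-to-TRBC1 ratio should be somewhere near 1.3 for CD4+ cells and 1.8 for CD8+ cells. I will then calculate the same ratio for my gate. Anything under 0.18 or over 5.7 means restriction, while a mixture between those limits gives me no evidence of it. The cutoffs rest on limited experience, so I should try them on our own controls.

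If surface CD3 or TRBC is still faint or missing, I will repeat the stain cytoplasmically. Should neither isoform appear, I will record aberrant loss.

Only demonstrated restriction would justify writing "T-cell clone of uncertain significance". A small CD8+ clone would fit that description, although I would want the phenotype and history reviewed as well.

If I cannot obtain the TRBC2 antibody, Vβ analysis or TCR gene rearrangement testing could help. Faint staining does not rule out a small clone, so the marrow stays on hold until I have a proper answer.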